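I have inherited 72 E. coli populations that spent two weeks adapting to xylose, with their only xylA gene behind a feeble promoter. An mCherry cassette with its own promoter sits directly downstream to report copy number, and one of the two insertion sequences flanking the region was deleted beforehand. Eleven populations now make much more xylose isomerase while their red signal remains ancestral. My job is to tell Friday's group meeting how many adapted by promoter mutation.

Reporting eleven could count amplifications as promoter mutants. The deletion closed only the commonest route to duplication. Repeat-independent events can still outrun the few useful substitutions, and since xylose rewards nothing about mCherry, a segment ending between the two genes is selected perfectly well. More red would support amplification, but ancestral red leaves the question open.

So I need to count xylA itself. I will streak the eleven and take improved and ancestral-looking colonies, keeping unselected growth short because tandem arrays collapse. Then I will run qPCR for xylA and a distant single-copy locus. Provided both efficiencies are near 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's xylA-minus-reference Ct difference less the ancestor's. Ancestral replicates will show me what single copy looks like.

I will sequence those clones' promoters too, and divide their background-corrected fold increase in expression by copy number. A ratio near one means dosage suffices, while a clearly higher one suggests a mutation. Friday's count stays provisional until I have reconstructed the promoter changes and sequenced the junctions.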